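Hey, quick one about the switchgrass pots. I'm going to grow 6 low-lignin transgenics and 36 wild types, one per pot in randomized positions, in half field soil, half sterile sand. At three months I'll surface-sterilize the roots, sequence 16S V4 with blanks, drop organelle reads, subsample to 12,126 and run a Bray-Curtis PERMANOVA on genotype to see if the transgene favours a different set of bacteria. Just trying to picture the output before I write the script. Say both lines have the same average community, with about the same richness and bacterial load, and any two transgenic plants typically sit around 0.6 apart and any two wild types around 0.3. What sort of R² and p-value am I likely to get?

The thing to watch is that your small group is also the more variable one. PERMANOVA shuffles labels as though plants were interchangeable, but the centroid of six scattered transgenics wanders much further than that of six randomly chosen plants, most of which would be tightly clustered wild types.

We can size that roughly. Each group's variance is about half its squared pairwise distance, so 0.18 for transgenics and 0.045 for wild types. The within-group sum of squares is 5 × 0.18 + 35 × 0.045, or about 2.5, giving a residual mean square of 0.062. With identical true centroids, the expected between-group sum of squares is (36 × 0.18 + 6 × 0.045)/42, or about 0.16. That gives a pseudo-F near 2.6, where shuffled labels give about 1. Because root communities vary along many dimensions, the permutation distribution should be fairly narrow, putting 2.6 well into its tail. Subsampling to equal depth does nothing to remove this.

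So expect an R² of roughly 0.06, against the usual null value of 0.024, and probably a significant p-value, roughly 0.001 to 0.03, or higher if a few axes dominate the variation. That would reflect unequal spread, even though the transgene favours no different average community. Put betadisper with the small-sample bias adjustment and an ordination in your script, and test centroids with a method allowing unequal dispersion, such as a Welch-type distance test or a modified PERMANOVA with bootstrapping. Since you haven't planted yet, balancing the groups would also largely remove the problem.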